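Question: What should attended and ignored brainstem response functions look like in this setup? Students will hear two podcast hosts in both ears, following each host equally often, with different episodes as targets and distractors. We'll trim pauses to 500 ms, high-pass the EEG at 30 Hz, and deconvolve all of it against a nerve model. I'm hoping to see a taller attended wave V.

Best answer: Your input has gaps, and what happens at their edges depends on the very condition you're comparing. Big, slow reactions to such edges get spread out by deconvolution, lifting or lowering whatever small peak lies on top.

So expect traces that may part well before zero lag and stay apart through wave V. Pauses of 500 ms still evoke attention-dependent cortical offset and onset responses, and you can't count on the filter to remove them. Only your own negative lags will give the shift's sign and size. A taller peak could be entirely baseline.

Before deconvolving, zero the EEG during either host's silences longer than 490 ms. Use identical episodes as targets and distractors, in counterbalanced order, because balancing hosts doesn't balance material. With those controls and matching baselines, expect no detectable wave V difference, although the evidence is limited.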